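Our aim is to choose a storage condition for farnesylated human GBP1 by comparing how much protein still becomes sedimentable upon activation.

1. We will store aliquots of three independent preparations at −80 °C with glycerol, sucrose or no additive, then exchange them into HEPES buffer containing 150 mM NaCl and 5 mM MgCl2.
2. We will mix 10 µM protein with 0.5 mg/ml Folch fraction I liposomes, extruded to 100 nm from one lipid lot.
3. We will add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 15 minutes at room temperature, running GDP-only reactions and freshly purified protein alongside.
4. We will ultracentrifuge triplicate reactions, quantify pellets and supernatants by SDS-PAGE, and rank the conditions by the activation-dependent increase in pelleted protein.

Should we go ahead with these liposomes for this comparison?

The quantity being ranked is the protein that becomes sedimentable on activation, so I need to ask whether these liposomes could distort that quantity differently among storage conditions. Folch fraction I provides a negatively charged membrane, and GDP with aluminium fluoride should release the farnesyl tail and promote assembly. The magnesium and salt are suitable for this.

My first concern is that activated, farnesylated GBP1 can polymerize without membranes, so the pellet may contain both free polymers and coated liposomes. That would matter for a claim about membrane binding. Here, however, both routes report the ability to assemble on activation, which is what storage is meant to preserve, so I do not need to separate them.

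I also wonder about membrane capacity. The lipid is roughly 0.65 mM, leaving only about thirty outer leaflet lipids per protein, so the surface could become crowded. But active protein that finds no room should still be able to polymerize and pellet, which makes a ceiling imposed by the lipid unlikely. Similarly, bare 100 nm liposomes can sediment incompletely, but a dense protein coat should make them much easier to collect. Variation in the brain extract is dealt with by using one lot.

Could damaged protein look active? Aggregates formed during freezing would pellet, but they would also appear in the reactions with GDP alone and be subtracted. A condition that causes aggregation should therefore score lower, as it ought to. Glycerol and sucrose could alter viscosity, density or assembly, but the buffer exchange removes them before the assay. Fresh protein shows how much response there was to preserve, and three independent preparations guard against choosing a condition that happens to suit one batch.

I am fairly confident that this design will reveal any substantial difference among the storage conditions. I would go ahead with these liposomes as planned.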